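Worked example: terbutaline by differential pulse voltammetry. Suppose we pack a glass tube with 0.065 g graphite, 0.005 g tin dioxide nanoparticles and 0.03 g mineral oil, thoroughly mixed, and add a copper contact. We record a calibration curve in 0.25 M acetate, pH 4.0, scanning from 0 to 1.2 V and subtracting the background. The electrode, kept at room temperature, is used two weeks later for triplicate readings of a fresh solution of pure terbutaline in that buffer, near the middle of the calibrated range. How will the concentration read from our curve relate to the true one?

The concentration read from the curve should be close to the true one. As a rough estimate, expect agreement within about 5%, comparable to the ordinary repeatability of a hand-packed paste electrode.

The background-subtracted peak current from oxidation of terbutaline's phenolic ring is proportional to concentration over the linear range. The slope depends on the active electrode area, the electron transfer kinetics, the buffer and the pulse settings. If these stay the same, the original curve still applies.

Could two weeks of storage have changed that slope? The paste would have to lose binder, react or rearrange appreciably. Ours is 65% graphite, 5% tin dioxide and 30% mineral oil by mass. Graphite is stable in air at room temperature, tin dioxide is insoluble and already fully oxidized, and mineral oil barely evaporates. There is no enzyme to denature or soluble mediator to lose. Freshly mixed paste can settle slightly as the oil distributes itself, but in a thoroughly mixed paste of ordinary composition this should have only a small effect on the response. Two weeks on the shelf is therefore unlikely to introduce a meaningful bias.

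The measurement itself is also favourable. The solution is fresh, so the drug has had little time to degrade, and it contains nothing else that oxidizes at the same potential. The buffer matches the standards, keeping the peak position and shape the same, and the middle of the range is where a fitted line is most precise.

We therefore prepare the surface before each scan just as we did for the standards, use the same pulse settings and convert the three peak currents with the existing curve. The readings should cluster within a few percent, and their mean is a good estimate of the true terbutaline concentration.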